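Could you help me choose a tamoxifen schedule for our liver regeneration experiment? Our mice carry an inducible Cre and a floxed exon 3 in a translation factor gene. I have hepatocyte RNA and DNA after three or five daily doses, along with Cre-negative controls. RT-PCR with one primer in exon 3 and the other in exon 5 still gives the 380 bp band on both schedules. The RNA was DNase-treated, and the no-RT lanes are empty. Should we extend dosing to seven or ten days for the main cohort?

Find out which locus produces that band before you give any more tamoxifen. Your gene may have a retrocopy, a spliced mRNA that was reinserted elsewhere in the genome as DNA. A recent copy keeps both primer sites and is untouched by Cre. If transcribed, it gives 380 bp even after complete deletion, so no schedule would clear the lane. The no-RT controls would stay empty because the template is RNA.

1. Search the mouse genome with the spliced mRNA for intronless matches, including those inside other genes' introns. Check other strain assemblies, and keep candidates even if expression databases omit them.

2. Align the matches with your gene, including the untranslated regions. Find a restriction site present only in the parental amplicon, or design primers whose 3' ends sit on differences.

3. Run digested and undigested products from the controls and both schedules. Digest pure parental product alongside them to show that cutting is complete. Fragments indicate parental transcript, whereas uncut material can be copy product or heteroduplexes of copy and parent.

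4. Clone the product from treated mice, sequence several clones, and match their variants to genomic loci to exclude polymerase errors. Truly parental sequence calls for checks on recombination, genotype and contamination, including other liver cells in the preparation.

5. Keep no-RT controls in every run. Use cap-dependent 5' RACE if you need to know whether a copy makes its own capped transcript.

6. Amplify between exons flanking the deletion to look for parental RNA lacking exon 3.

Then compare the schedules with a validated parent-specific qPCR, since endpoint bands do not measure abundance, and confirm recombination in your DNA. Choose the shortest schedule that adequately removes the parental transcript. Longer dosing is worth considering only if unrecombined hepatocytes remain.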